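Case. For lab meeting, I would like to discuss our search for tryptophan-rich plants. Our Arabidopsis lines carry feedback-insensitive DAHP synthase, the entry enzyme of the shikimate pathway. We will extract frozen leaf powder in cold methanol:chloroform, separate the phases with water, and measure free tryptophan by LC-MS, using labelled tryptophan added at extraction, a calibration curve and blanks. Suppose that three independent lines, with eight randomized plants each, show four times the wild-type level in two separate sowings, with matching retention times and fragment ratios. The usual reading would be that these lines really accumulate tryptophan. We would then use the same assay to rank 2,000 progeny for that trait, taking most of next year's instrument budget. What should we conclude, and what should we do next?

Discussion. The point at issue is whether a fourfold signal could arise without the living leaves containing more free tryptophan, since ranking 2,000 progeny would repeat any such error at great expense.

Differences in recovery or ion suppression are plausible in plants with altered aromatic metabolism. However, labelled tryptophan added at extraction experiences essentially the same losses and suppression, so these cannot reasonably explain the result. An interfering compound, or a conjugate fragmenting in the source, would have to match both retention time and fragment ratios, which is unlikely.

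Formation of tryptophan during preparation deserves more thought, because the internal standard would not correct for it. Increased shikimate flux can build up unstable intermediates, and arogenate is known to convert to phenylalanine in acid. Tryptophan has no comparable easy route, as making it from its indole precursors requires enzymatic condensation with serine. Frozen powder in cold methanol and chloroform gives little opportunity for that reaction or for proteolysis, and nothing in the procedure would hydrolyse protein chemically.

There is also a biological objection. Anthranilate synthase is known to be inhibited by tryptophan, so opening the pathway entrance might mainly raise phenylalanine and tyrosine. That feedback need not hold tryptophan constant when chorismate supply rises, however, and an expectation about regulation does not outweigh a specific, calibrated measurement. Insertion effects, growth position and an unusual batch are poor explanations for agreement across three independent lines, randomized plants and two sowings.

Finally, the screen could be measuring a stand-in for the desired trait. Here it is not, because the trait is free leaf tryptophan and the assay measures that directly. How much heritable variation exists among the progeny remains unknown, but the screen is the means of finding candidates, and a fourfold difference shows that the assay resolves changes of useful size.

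With the stated results, it can be concluded with high confidence that these lines accumulate free tryptophan in their leaves. The ranking of the progeny should go ahead with the same assay, as planned.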